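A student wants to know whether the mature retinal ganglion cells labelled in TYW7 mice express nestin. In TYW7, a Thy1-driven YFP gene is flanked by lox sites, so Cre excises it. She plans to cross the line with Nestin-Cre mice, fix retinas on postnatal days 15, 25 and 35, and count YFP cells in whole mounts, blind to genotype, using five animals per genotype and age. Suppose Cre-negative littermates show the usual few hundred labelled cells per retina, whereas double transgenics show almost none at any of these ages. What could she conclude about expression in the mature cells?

I start with what the missing YFP records. Cre excision is permanent and passes to every daughter cell, so a cell goes dark if it, or any ancestor, ever made enough Cre. Nestin is expressed in neural progenitors, including the retinal progenitors that produce ganglion cells, largely before birth. Nestin-Cre can therefore delete YFP long before these cells mature. The adult retina would look the same whether the mature cells expressed plenty of nestin or none. Sampling on days 15, 25 and 35 does not help, because all three ages follow the likely deletion.

I also wonder whether stray Cre activity could extinguish the label. Cre acts within the cell that contains it, so activity in other ganglion cells would not remove YFP from these ones. Germline recombination could matter if a parent carried both transgenes, but I need no such accident to explain the result. Ordinary progenitor expression is enough, and the normal counts in littermates show that the reporter works.

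She can conclude that the reporter was most likely excised somewhere in these cells' lineage before day 15, but she can conclude nothing about nestin expression in the mature cells. To answer that, I would use nestin in situ hybridisation or immunostaining in Cre-negative TYW7 retinas, scoring YFP-positive somata in thin optical sections so that neighbouring glia and vessels are not mistaken for them. Nestin-CreER with tamoxifen given only after maturation, alongside vehicle controls, would provide a complementary test.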